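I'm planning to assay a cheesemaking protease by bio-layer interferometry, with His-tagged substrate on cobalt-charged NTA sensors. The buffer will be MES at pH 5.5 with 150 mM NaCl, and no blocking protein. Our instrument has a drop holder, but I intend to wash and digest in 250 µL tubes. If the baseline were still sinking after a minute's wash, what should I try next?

Many people would suspect a blocking layer peeling off, but you won't have one. Consider instead that your surface sits in a comparatively large, shaken volume. How quickly released material gets carried away often sets a net rate, because material that stays can join in again. When graphite is coated from flowing reagents, very slow flow gives less film, probably because iodine made by the reaction remains and mops up the reactive species.

Your equivalent of that iodine would be tagged protein, freed by acid, and you would benefit from its staying. In a tube it disperses, so washing longer would probably just waste substrate, and the continuing decline would be added to your cleavage rate.

On Ni-NTA in high-salt acetate-phosphate at pH 5.5, substrate leaches in a 250 µL tube but shows essentially no net loss in a 4 µL drop, probably owing to rebinding. Cobalt generally holds His tags less tightly, so I can only suspect that this carries over. End the tube wash at 60 seconds even if it is still sloping. Wash for 30 seconds in a fresh drop, then replace that with another buffer drop for your full measurement time. If the trace is level, repeat with 4 µL of protease as the last drop. If it still sinks, try nickel or another capture chemistry.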